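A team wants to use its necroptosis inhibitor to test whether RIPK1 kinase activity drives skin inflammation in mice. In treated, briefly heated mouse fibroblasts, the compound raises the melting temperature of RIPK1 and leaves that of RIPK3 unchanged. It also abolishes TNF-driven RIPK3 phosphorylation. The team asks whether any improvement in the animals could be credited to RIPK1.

Question 1. Do these data justify that attribution?

They do not, because RIPK3 binding remains open. Even GSK′872, which binds and inhibits purified RIPK3, gives a cellular melting curve that overlaps with vehicle, so adding it as a control would not help. The lost phosphorylation fits inhibition of either kinase, since RIPK1 acts upstream.

Question 2. What should be done before dosing animals?

The team should test recombinant mouse RIPK3 kinase domain, where the reference responds. They should measure dye-based thermal shifts, titrating threefold from 30 µM, with 30 µM GSK′872 as control. They should then measure ADP formation over four hours with 10 nM enzyme and 10 µM ATP, setting full inhibition with 1 µM GSK′872.

Question 3. How would the outcome change the animal study?

If GSK′872 shifts and inhibits RIPK3 and the compound does neither, a RIPK1 explanation becomes more credible, although other targets remain untested. If the compound does both, any benefit could come from either kinase, and the study needs a more selective tool.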